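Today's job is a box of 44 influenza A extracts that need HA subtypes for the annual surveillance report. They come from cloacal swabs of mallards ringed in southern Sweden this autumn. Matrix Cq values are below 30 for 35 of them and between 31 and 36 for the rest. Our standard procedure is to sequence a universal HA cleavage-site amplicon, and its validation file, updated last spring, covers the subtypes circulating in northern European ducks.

My first question is whether the primers suit these viruses. Universal HA pairs validated mainly on avian influenza can fail badly on European pig swabs, even strong ones, probably because swine lineages match them poorly. For pigs, I would pool a separate pair for each lineage. These samples are from mallards, however, and the validation covers recent duck viruses from this region. I have no reason to redesign anything, so I will follow the standard procedure.

1. I will check the tube labels against the sample sheet and thaw the extracts on ice, keeping each Cq beside its identifier.
2. I will prepare the one-step RT-PCR mix in the clean area, using the universal pair at its validated concentration. The run will include a known avian positive, an extraction blank and a no-template control.
3. I will add the RNA and use the established cycling programme unchanged.
4. I will run the products on a gel, accepting the batch only if the positive gives the expected band and both negatives are clear.
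5. I will purify bands of the correct size and have them sequenced in both directions.
6. I will trim primer sequence and poor-quality ends, build each consensus, and assign its subtype against curated avian references. Ducks can carry more than one subtype, so overlapping traces will go for subtype-specific testing.
7. I will send any H5 or H7 finding promptly to the national reference laboratory under our notification procedure.
8. I will repeat failures once, re-extracting where swab material remains. I expect them mainly among the nine weak samples, and any that still fail will be referred for further typing.

The report will list each bird's Cq and HA subtype, with unresolved samples recorded as influenza A positive and untyped. This short fragment answers the subtype question, and anyone wanting fine clade assignments will need longer sequences. I can set up the plate this afternoon.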